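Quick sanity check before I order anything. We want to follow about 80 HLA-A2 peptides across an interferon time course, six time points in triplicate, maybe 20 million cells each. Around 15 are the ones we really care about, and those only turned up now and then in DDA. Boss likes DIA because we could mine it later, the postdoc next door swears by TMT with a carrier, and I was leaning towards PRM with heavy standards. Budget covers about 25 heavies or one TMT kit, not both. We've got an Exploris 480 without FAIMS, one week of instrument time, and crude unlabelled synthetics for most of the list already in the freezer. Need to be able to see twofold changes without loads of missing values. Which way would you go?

Go with PRM and heavies. Peptides that appear only occasionally in DDA are the likeliest to go missing in DIA, while TMT with a carrier, without FAIMS or MS3, risks compressing your twofold changes. DIA would win if later mining mattered more than those 15.

Buy heavies for the 15 and spend the other ten on targets spread across the gradient, including a few you expect to stay steady. Measure the rest label-free in the same runs, accepting lower precision.

Use the crude synthetics first to choose charge states, collision energies and retention times, then run blanks until they are clean. Sweep NCE by infusion from about 4 to 42, starting with priority precursors whose charge exceeds their count of Arg, Lys and His, as many A2 peptides' will. The spare proton makes them fragment easily, so their best energy can be as low as the mid-teens. Start with a 90 minute gradient, 3 to 4 minute windows and 1 m/z isolation. Give priority targets 60,000 resolution and about 120 ms fills, and the others 30,000 and 50 ms. Aim for eight points per peak, dropping secondary targets if necessary.

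Spike roughly 10 to 50 fmol of each heavy into the acid eluate, after checking for light contamination. This won't correct for immunoprecipitation losses, so keep cell numbers equal and antibody in excess. Interferon raises HLA itself, so avoid normalising to total signal and measure surface A2 by flow.

Eighteen randomised runs take about two days, leaving room to pilot untreated and stimulated samples first. If the 15 are marginal, increase cell input. Any leftovers can go to DIA for your boss.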